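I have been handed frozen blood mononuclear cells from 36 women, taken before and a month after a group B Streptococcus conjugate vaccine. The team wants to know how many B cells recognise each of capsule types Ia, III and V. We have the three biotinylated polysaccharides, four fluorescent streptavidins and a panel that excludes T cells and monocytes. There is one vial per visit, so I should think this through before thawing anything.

What else could hold these probes on a B cell? The capsules end in α2,3-linked sialic acid, and some B cells appear to bind that through Siglec receptors. My dump channel will keep them, since they are B cells. They bind the sugar itself, so they will also pass a streptavidin decoy and light up in both colours. That would inflate my counts, especially at baseline, when specific cells are scarce.

So I need a block. After surface staining and washing, I will add unlabelled anti-Siglec-9 at 10 µg/mL. Timing is not established, so I will start with 15–20 minutes on ice and no wash. Then the multimers go in at about 2.5 µg/mL for 30 minutes on ice.

Each serotype gets its own colour pair, and a cell counts only if it shows those two colours and no others. I will list cross-reactive cells separately, since some may be genuine.

The evidence for blocking is thin, so I will first stain spare cells with and without it. Cross-reactive cells should drop while single-serotype cells remain.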